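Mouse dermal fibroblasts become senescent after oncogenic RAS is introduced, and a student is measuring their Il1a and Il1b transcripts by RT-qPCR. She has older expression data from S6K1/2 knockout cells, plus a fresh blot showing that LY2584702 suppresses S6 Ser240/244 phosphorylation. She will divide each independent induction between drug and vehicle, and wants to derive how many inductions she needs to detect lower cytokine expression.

Start by assuming a slight drug effect, such as 20%, whatever the knockout achieved. In RAS-senescent human fibroblasts, depleting either S6 kinase lowers cytokines while barely moving phospho-S6, yet LY2584702 suppresses phospho-S6 and lowers IL1A and IL1B only slightly. Her blot therefore cannot justify a knockout-sized expectation.

Each PCR cycle doubles the product. If treatment leaves a fraction 1 − r of the template, reaching threshold takes δ extra cycles, where (1 − r) × 2^δ = 1. Thus δ = −log2(1 − r), or 0.32 cycles for 20%.

Each induction yields one drug-minus-vehicle ΔCt difference. If these have standard deviation s, their mean has standard error s/√n. For 80% power at two-sided α = 0.025 per gene, δ must span 2.24 + 0.84 standard errors. Rearranging and adding a small-sample allowance gives n ≈ 9.5(s/δ)² + 3.

Supposing s = 0.4, she needs 18 pairs, whereas expecting a halving would suggest five. The 20% is a judgment based on one human model, so she should pilot her mouse cells and allow for no detectable change.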